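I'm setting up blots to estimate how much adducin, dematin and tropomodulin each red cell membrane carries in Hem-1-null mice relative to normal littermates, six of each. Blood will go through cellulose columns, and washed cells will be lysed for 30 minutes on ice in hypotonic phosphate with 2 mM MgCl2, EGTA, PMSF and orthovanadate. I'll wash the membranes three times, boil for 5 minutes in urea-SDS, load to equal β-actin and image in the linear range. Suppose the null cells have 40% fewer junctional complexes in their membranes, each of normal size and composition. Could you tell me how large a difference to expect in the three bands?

Let's follow what reaches the gel. Cellulose removes leukocytes and platelets, which would otherwise contribute plenty of actin. Lysis and washing remove soluble actin, while magnesium helps preserve the skeleton, and EGTA and PMSF limit proteolysis. Boiling in urea can carbamylate proteins, but five minutes should affect both genotypes similarly and is unlikely to create a difference.

That leaves us with actin that is almost entirely in the short filaments of junctional complexes, the same structures that hold adducin, dematin and tropomodulin. If we give a normal membrane 100 units of each, a null membrane has 60 of each, including actin. Loading to equal actin therefore puts about 1.67 times as many null membranes in the lane, restoring every band to 100. Extra actin from reticulocytes could shift this somewhat, but it would have to replace most of the missing actin to reveal the full deficit.

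We should expect essentially no difference in any of the three bands, despite a true 40% loss per membrane. To see that loss, we should load equal numbers of ghosts, counted after washing, and treat actin as another analyte. Membrane phospholipid or band 3 provides a cross-check, although either may also change per cell. The bands should then read about 60% of normal.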